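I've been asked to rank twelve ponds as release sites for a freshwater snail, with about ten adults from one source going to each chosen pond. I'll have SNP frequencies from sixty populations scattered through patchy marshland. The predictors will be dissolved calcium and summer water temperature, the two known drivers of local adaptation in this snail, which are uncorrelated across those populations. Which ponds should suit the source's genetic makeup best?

This calls for geometric genomic offset, so I need to decide how to estimate the SNP effects. The patchy habitat makes me pause. In simulations of such landscapes, fitting the true drivers together with correlated proxies weakens predictions of establishment, and fitting each variable alone does better. But my only predictors are two known drivers, and they don't covary. Under those conditions, the usual joint fit does just as well.

I'll keep every SNP with minor allele frequency above 1%, standardize calcium and temperature, and choose the number of latent factors from a genetic principal component analysis. One latent factor mixed model containing both variables will give me B, a matrix of effects with L rows, one per SNP, and two columns.

For each pond, I'll put its two differences from the source into a vector d, using the same scaling, and calculate dᵀBᵀBd/L. Smaller values predict better establishment. I'll go ahead with the joint model and recommend the ponds with the lowest offsets.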